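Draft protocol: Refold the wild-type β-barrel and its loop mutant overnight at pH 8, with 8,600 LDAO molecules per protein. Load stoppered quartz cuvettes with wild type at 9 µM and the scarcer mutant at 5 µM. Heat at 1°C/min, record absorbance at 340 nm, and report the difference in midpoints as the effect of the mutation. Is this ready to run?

Comments: The draft fixes a quotient while letting both of its terms move. That controls an experiment only when the outcome depends on the quotient alone, which is unsafe to assume when molecules must meet to react.

Wild type will sit in 1.8% LDAO and the mutant in 1%. Extra detergent can outweigh extra protein, probably by keeping partly unfolded barrels apart, so a harmless mutation could look damaging. Equal ratios do not ensure comparable midpoints, even with micelles in large excess. Revise as follows.

1. Scan wild type from 5 to 25 µM at 1% LDAO, checking folding and oligomers first.
2. Do likewise from 0.5% to 4% LDAO at the fixed ratio, since this trend may run the opposite way.
3. Choose one well-folded condition in the linear range, such as 5 µM, 1% and 1°C/min, and use it for both proteins.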